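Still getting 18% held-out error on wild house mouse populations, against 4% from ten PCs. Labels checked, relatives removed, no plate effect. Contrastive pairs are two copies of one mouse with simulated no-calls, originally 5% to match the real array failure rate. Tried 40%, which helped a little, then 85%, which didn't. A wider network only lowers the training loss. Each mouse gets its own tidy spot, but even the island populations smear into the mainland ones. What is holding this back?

Most likely it's that your pairs differ only by masking. That leaves every visible call correct, and even 15% of an array is ample to fingerprint a mouse. The network is probably solving the task without learning much ancestry, which would explain why neither heavier masking nor extra width helps.

Make allele flipping the main augmentation. Independently in each view, shift a fraction of genotypes by one allele (0 or 2 to 1, and 1 either way with equal chance), without marking which changed. Draw that fraction per view, uniformly from zero to an upper limit of 99%, then mask around 20 to 60% as a supplement. It needn't resemble real array error, since its job is to make individual detail unreliable. The gain may differ for weakly separated populations, so compare upper limits of 0, 50 and 99% over a few seeds. If that falls short, pair each mouse with one of its five to ten nearest neighbours in training-set PC space, or swap in chromosome segments from them.

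The second suspect is the loss, which pushes mice from the same population apart as negatives. Low temperatures and hard negative mining concentrate on exactly those pairs, spreading animals evenly and closing the gaps between populations. Drop any mining, try a temperature near 0.5, and exclude close PC neighbours from the negatives.

Third, the readout may be costing you. If you have two outputs, compare against two PCs or retrain with ten. If you use a projection head, score the layer before it. Also try embedding with training-level masking, since a network raised on heavily masked mice can misplace complete ones.

If flipping leaves a gap, the quickest way to separate these is one diagnostic run with different mice from the same labelled population as positives, changing nothing else. If error falls towards 4%, the encoder and readout are adequate, and the pairing needs work. If it stays high, look at the loss and readout. Choose checkpoints by validation nearest-neighbour error, and watch for the islands separating first.

If none of this closes the gap, keep the ten PCs for assignment and run UMAP on them for the picture. At 4%, there may be little left to win.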